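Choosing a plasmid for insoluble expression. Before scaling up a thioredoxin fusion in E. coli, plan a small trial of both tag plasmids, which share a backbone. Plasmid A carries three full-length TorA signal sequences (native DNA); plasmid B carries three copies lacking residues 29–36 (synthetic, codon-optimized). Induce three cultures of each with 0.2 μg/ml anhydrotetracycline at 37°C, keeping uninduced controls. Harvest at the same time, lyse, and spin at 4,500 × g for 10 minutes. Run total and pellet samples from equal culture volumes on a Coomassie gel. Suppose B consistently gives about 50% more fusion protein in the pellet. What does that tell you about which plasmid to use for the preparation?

The trial measures the quantity that matters for the preparation: how much fusion protein can be collected in a low-speed pellet from a given volume of culture. The plasmids share a backbone, the cultures are induced and harvested alike, and the uninduced controls identify the fusion band. A difference of about 50% that holds across three cultures of each is large enough to see on a Coomassie gel and to be worth having.

The two tags differ in their DNA as well as in their length, so B's advantage could come from codon optimization, from the deletion, or from both. That would matter if you wanted to claim that removing residues 29–36 improves inclusion body formation, for which you would need tags with matched codon usage. Here, however, you are choosing between two finished plasmids. Whichever you scale up brings its codons and its tag together, exactly as in the trial, so you get the benefit whatever its cause.

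The total lanes show where the gain arises. If B's total band is also about 50% stronger, its cultures accumulate more fusion protein and deposit a similar fraction in the pellet. If the totals are similar, a larger fraction of B's product is sedimenting. Either way there is more material to collect. Expect B's band to run slightly faster, because its tag is 24 residues shorter, or roughly 2.5 kDa. That also means an equal mass of its fusion contains slightly more thioredoxin.

Carry the trial conditions into the larger culture, inducing with 0.2 μg/ml anhydrotetracycline at 37°C and keeping the same harvest time, lysis method and spin. Use plasmid B, and expect roughly one and a half times as much insoluble fusion protein per litre as A would give.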